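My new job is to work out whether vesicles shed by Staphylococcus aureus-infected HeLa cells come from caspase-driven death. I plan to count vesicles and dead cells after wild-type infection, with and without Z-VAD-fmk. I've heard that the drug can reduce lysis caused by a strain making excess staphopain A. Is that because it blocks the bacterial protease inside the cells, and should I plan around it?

Probably in part, although nobody can yet say that it does so inside cells or in wild-type infections, and downstream host proteases could explain the rescue. What I can rely on is that it inhibits purified staphopain A, and that this enzyme hastens HeLa death. That is enough to change my plan, even if bacterial counts stay level. I'll describe any suppressed death or shedding as "Z-VAD-fmk-sensitive". Before assigning the vesicles a caspase-dependent origin, I'll try drug-free infections and see whether caspase-deficient cells die and shed less than normal ones.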